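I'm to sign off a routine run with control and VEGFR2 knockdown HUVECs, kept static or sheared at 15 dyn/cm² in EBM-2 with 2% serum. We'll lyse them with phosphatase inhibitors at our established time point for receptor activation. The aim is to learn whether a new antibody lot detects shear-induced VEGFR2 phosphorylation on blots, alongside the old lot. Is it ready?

A knockdown in just one medium makes me pause, because cells can need a protein in one setting and cope without it in another. Indeed, losing VEGFR2 impairs alignment and elongation in M199, with or without supplements, yet spares both in our medium, whereas Tie-2 is needed in each. That unexplained difference would mislead me if I were judging the receptor's importance from cell shape.

But I'm only identifying a band. Shear still phosphorylates VEGFR2 in EBM-2, and depleted cells have less receptor to detect, however well they might align.

I'll approve the run in EBM-2 as written. A good lot should match the old one, showing a band that strengthens with shear and fades with knockdown.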